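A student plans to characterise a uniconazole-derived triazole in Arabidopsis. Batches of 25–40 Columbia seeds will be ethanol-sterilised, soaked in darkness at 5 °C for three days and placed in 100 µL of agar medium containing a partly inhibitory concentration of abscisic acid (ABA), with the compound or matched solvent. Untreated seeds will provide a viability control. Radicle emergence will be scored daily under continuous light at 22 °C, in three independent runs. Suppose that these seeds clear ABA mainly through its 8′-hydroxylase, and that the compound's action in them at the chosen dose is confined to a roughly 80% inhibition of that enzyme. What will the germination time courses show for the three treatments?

I'll trace the ABA, since its concentration inside the seed governs radicle emergence. Cold soaking reduces dormancy and endogenous ABA, leaving Columbia seeds ready to germinate. Added ABA then moves from the agar into the seed, where it can act on receptors, diffuse out, be conjugated, or be hydroxylated and converted to the much less active phaseic acid. Hydroxylation is the main exit here, so cutting it to a fifth should raise internal ABA. The steady-state increase would be at most about fivefold, and smaller as other routes contribute.

Could the agar supply ABA so quickly that breakdown hardly matters? Even 100 µL greatly exceeds the seeds' combined volume, which is roughly a microlitre or two. But to erase the effect, exchange back into the medium would have to dominate removal, whereas these seeds clear ABA mainly through the enzyme. The dose is also only partly inhibitory, leaving room for extra ABA to show.

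I also wonder about the compound's parentage. Uniconazole blocks gibberellin synthesis, and that action, or simple toxicity, could delay germination and mimic stronger ABA activity. However, the compound's action at this dose is stated to be confined to the hydroxylase, so neither applies. A compound-only treatment would help demonstrate that in practice, but its absence does not alter the prediction. At the final step, daily scoring should readily capture delays on the scale that ABA produces.

I expect untreated seeds to germinate first, approaching completion in roughly two days. Seeds given ABA and solvent will start later and rise more slowly. Those given ABA and the compound will be slowest, with the lowest germination on intermediate days and possibly at the last count. The gap may narrow eventually as residual clearance continues and seeds escape inhibition.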